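Protein condensates can keep their shape and look equally bright with thioflavin T (ThT) while the sample forms amyloid. Purified full-length TIA-1, a prion-like protein, does this when condensed with single-stranded DNA: over three days at 30 °C, bulk ThT fluorescence rises and fibrils form, yet the droplets look unchanged by eye. Waiting for droplets to brighten or change shape misses this fibril formation entirely.

Scoring the glow itself is also wrong. Fresh droplets already stain with ThT, as do droplets of a variant that forms no detectable fibrils.

**Why it happens**

Why the droplets don't visibly brighten is unknown. Their glow may mainly reflect high viscosity rather than fibril content. Alternatively, fibrils of the full-length protein may form mostly outside the droplets, or make up little of their protein.

**What to do**

1. Follow whole-sample ThT fluorescence from mixing, with a dye and nucleic acid blank. If possible, include a variant that condenses without forming fibrils. Deleting the fibril core, residues 336–360, works for TIA-1.
2. For curves that rise clearly above the controls and plateau, report the time to half-maximum across independent preparations. This is a workable measure of timing, but half the signal need not mean half the protein. Give two-phase curves separate half-times.
3. Confirm fibrils in the aged sample by negative-stain electron microscopy, which reveals them even when droplet images look unchanged. Compare with a fresh sample. If bulk ThT and electron microscopy disagree, use another assay before deciding.
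4. Image fresh and aged droplets at fixed, non-saturating settings to document their appearance. Do not require brightening or a shape change, even as one criterion among several.

Seeding parallel wells is a further check. Preformed core-peptide fibrils markedly shorten the half-time of full-length TIA-1, and do not convert the deletion variant.

**Limits**

Unchanged brightness rests on visual judgement of one protein, so a modest increase is not excluded. Droplets of a short TIA-1 fragment without DNA stay round even with fibrils inside them, although some of its point mutants form visible clumps. Bulk fluorescence cannot show whether fibrils lie inside or outside droplets.

It isn't established whether other proteins, RNA-containing condensates or condensates in cells behave alike. In any system, trust imaging for timing only after checking that it tracks an independent measure of fibril formation.

Never rule out amyloid because droplets look unchanged. Conclude that the sample has formed amyloid when bulk ThT rises and electron microscopy shows new fibrils, and time it from the bulk curve.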